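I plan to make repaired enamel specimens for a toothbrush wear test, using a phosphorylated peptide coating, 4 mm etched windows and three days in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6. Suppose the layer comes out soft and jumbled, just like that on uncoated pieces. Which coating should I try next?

**Reply:** First consider how forcefully you're making the layer. Turning up a preparation step often helps only so far. Bacteria sonicated too vigorously, for instance, give an extract that makes less protein, possibly because they release interfering debris.

Your strongly supersaturated buffer may likewise overshoot. It can deposit disordered mineral even over a capable template, probably by spontaneous precipitation. You would be brushing that deposit and blaming the peptide for its wear.

Try the same coating in artificial saliva, changed daily, for about six days. Include uncoated and unmodified-peptide pieces. Before brushing, section and indent some spares. A working coating should give aligned crystals continuous with the enamel and restore most of the lost hardness. Consider replacing it only after that test.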